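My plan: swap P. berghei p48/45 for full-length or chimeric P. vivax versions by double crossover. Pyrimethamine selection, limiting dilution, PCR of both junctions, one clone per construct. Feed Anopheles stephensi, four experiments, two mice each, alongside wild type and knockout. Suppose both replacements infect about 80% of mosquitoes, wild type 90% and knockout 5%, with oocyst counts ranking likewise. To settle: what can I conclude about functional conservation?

If this result were to mislead you, the likeliest place would be the clones themselves, since repeated feeds only retest the same parasites. With one clone per construct, an incidental change acquired during transfection or passage travels with the replacement. However, such changes usually reduce gametocyte production or fertility. To create a false rescue, one would have to bypass the male fertility defect of P48/45 loss, lifting prevalence from 5% to 80%, and do so in two separately made lines. That is very unlikely. Clonal variation could easily contribute to the gap between 80% and 90%, so I wouldn't interpret that gap.

Junction PCR also shows that integrants are present without showing that wild type is absent. A wild-type minority could transmit on behalf of a nonfunctional replacement, and because prevalence saturates, it could look quite convincing. But it would have to survive pyrimethamine and limiting dilution in both lines, and be abundant enough to supply their oocyst counts. Double crossover also removes the native gene, so simple reversion isn't available. This too is unlikely, and a PCR for the native coding sequence on your existing DNA would close the question cheaply.

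You can conclude that both full-length and chimeric P. vivax P48/45 substantially replace the P. berghei protein in transmission through Anopheles stephensi, so the function needed for fertilisation is conserved between the species. The full-length result shows that the P. berghei portions retained in the chimera aren't required for that rescue. Use the oocyst counts to describe how complete it is, since similar prevalence can conceal a sizeable difference in intensity, and stop short of claiming that the proteins are equally efficient.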